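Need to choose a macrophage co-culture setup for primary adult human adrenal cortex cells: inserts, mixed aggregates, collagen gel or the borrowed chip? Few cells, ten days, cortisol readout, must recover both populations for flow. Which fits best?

I'd use inserts. They keep the populations separate for flow, allow repeated cortisol sampling and spare you a digestion that would cost cells and surface markers. The trade-off is that they only test soluble signals.

Use 0.4 µm inserts in a 24-well plate, with 20,000 to 50,000 cortical cells in the collagen-coated well and macrophages above at about one per five cortical cells. Allow 600 µL below and 100 µL above. If that takes too many cells, use 96-well inserts with about 10,000 cortical cells.

Let the cortical cells settle for two days before adding differentiated macrophages. DMEM/F12 with ITS, 2 to 5% charcoal-stripped serum and 25 ng/mL M-CSF is a reasonable shared medium. Change half every two days and freeze what you remove. On day nine, replace it fully and measure cortisol after 24 hours with or without 10 nM ACTH, normalised to viable cortical cell number.

The alternatives suit other aims:

- Mixed aggregates are best if contact matters or cells are very scarce, at about 5,000 per well. Expect to pool wells and lose cells on dissociation.
- Collagen gel suits migration studies, but recovery needs collagenase.
- The chip is only worthwhile if perfusion is the question. It is risky with scarce cells, and PDMS can absorb steroids.

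Run each population alone in the same medium. Cortisol itself shifts macrophage phenotype, including raising CD163, so add a macrophage-only control with matched cortisol if you can.

Harvest with Accutase, collecting floating cells too, and stain with CD45 and a viability dye after Fc blocking. Lipid-rich cortical cells are strongly autofluorescent, so use far-red fluorophores and unstained controls. Practise lifting macrophages from a spare insert first, as they cling. If recovery is poor, put them in the lower well and the cortical cells above.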